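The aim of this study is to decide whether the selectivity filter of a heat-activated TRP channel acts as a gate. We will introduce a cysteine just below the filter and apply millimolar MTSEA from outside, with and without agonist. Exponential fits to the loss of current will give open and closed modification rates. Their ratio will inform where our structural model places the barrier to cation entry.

Establish that both rates follow concentration before using their ratio to place a gate. At cysteine 679 in closed rat TRPV1, a pH increase that lowers charged MTSEA at least tenfold from millimolar levels merely halves the rate, in all likelihood because modification is nearly saturated. If our site has a similar ceiling, the ratio could misrepresent how readily reagent enters.

In each state, we will measure the time constant τ at the planned dose and at one twentieth of it, holding pH constant. Reagent will be fresh, rundown will be corrected, and inhibition will be read after washout.

If both time constants lengthen about twentyfold, we will calculate second-order constants as 1/(τC), where C is active reagent concentration, and compare them directly.

If either lengthens much less, we will try regressing τ on 1/C with an unconstrained intercept. That line will guide dosing only if it predicts a third concentration. In either event, we will dilute until both rates respond proportionally. Only an open-to-closed ratio that survives a further dilution will enter the structural model.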